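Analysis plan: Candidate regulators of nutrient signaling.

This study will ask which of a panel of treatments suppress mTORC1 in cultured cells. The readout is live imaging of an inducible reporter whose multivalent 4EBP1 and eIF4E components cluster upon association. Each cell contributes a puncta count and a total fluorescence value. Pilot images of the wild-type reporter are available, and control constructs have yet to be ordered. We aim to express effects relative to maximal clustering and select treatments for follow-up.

Reference. Maximal clustering will be defined by 4EBP1 carrying alanine at all serine and threonine positions. T37A/T46A/S65A/T70A (4A) will serve neither as the maximum nor as an exclusion filter, because it can remain responsive to mTORC1 inhibition, presumably through unmapped sites. Binding-deficient Y54A/L59A will define background.

Outcome. Within matched fluorescence bins, we will calculate P, the percentage of cells exceeding ten puncta, from about 50 cells in each of three replicates. The count threshold will be adjusted to background beforehand. Relative signal will equal (P of sample − P of background) / (P of reference − P of background).

Qualification. All constructs will receive vehicle or Torin1, starting at 50 nM for 12 hours and tuned on wild type, which should reach roughly 70–90% positive. The reference passes only if equally high under both conditions. Because laboratories have had inconsistent results, we will also measure the residual 4A response locally.

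Decisions. Treatments that increase clustering in both wild type and 4A remain candidates. Calling any treatment an inhibitor will require reduced endogenous phospho-S6K and phospho-4EBP1 on immunoblots.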